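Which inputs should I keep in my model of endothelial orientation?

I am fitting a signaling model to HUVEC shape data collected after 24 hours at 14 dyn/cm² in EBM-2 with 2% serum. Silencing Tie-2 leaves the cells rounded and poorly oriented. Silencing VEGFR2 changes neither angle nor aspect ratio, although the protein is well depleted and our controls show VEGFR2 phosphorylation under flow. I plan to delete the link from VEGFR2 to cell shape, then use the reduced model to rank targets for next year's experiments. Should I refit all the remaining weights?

Hold off on deleting that link, because its weight can depend on what you perfused. HUVECs depleted of VEGFR2 orient and lengthen normally in your medium, but do both poorly in M199. That holds even in M199 without growth supplements. Your phosphorylation data cannot settle the matter, since flow activates the receptor in EBM-2 without the shape change requiring it. Tie-2 is needed in both media, so keep that input.

Before refitting, run control, VEGFR2 and Tie-2 siRNAs in each base with 2% serum, using the same donor and 15 dyn/cm² for 24 hours. Change the medium four hours beforehand. Summarize aspect ratio and the parallel and perpendicular fractions per channel, then fit each as:

response ~ medium + knockdown + medium × knockdown

If the interaction shows that VEGFR2 matters more in M199, give the link a separate weight for each medium and rank your targets under both. Otherwise, you risk discarding a whole branch because of one bottle. The medium effect rests on limited evidence and has no known mechanism, so estimate those weights from your own channels.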